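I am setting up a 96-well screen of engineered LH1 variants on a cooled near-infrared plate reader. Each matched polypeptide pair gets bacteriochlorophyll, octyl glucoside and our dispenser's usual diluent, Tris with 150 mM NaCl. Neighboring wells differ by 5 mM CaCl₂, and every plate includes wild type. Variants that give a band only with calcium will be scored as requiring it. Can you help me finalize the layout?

Change the diluent first, to 4.35 g Tris base and 2.21 g Tris hydrochloride per liter, without salt. You want ionic strength around 0.02 M, because unstable variants may lose calcium-free assembly by 0.06 M and become false hits. Conventional phosphate, at roughly 0.12 M, carries that risk too. Salt-tolerant wild-type wells will not warn you.

Assign each variant a plain well, a 5 mM CaCl₂ well and a matching 15 mM NaCl well, then score LH1 against free pigment. Follow up hits with a salt gradient, as these cutoffs are provisional.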